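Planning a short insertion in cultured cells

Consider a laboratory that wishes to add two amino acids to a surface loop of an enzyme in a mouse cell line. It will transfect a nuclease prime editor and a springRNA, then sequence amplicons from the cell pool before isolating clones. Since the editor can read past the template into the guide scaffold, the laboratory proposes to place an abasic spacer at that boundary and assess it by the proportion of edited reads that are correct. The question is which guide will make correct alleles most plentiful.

Two ratios describe such an experiment:

Precision = exact reads ÷ edited reads.

Yield = exact reads ÷ all reads.

Only yield measures how plentiful correct alleles are. Precision improves whenever faulty edits are lost, even if nothing is gained. If the edited fraction halves and the exact fraction is unchanged, precision doubles.

The abasic spacer can produce just this pattern in injected zebrafish embryos. It lowers scaffold incorporation and leaves yield without a detectable increase. Scaffold-containing reads should therefore not be treated as a reserve of recoverable edits. By contrast, a pegRNA carrying a short homology arm yields several times more exact insertions than a springRNA in those embryos. My own view is that the arm pairs with the target and fixes the position of the second junction, sparing it the errors of end joining. The advantage is seen at more than one locus, and for inserts of both 3 and 12 bp.

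Cultured mouse cells could respond differently to either design, so the choice calls for a direct comparison. First, design a pegRNA with the six-base insert, a 13–14 nt arm and a 10–13 nt primer-binding site. More homology is not automatically better, since in embryos an arm near 35 nt combined with a slightly longer binding site can depress yield. Second, prepare a springRNA with the same target and insert, both with and without the spacer. Third, transfect each guide into replicate cultures, holding the editor's form, dose and harvest time constant. Fourth, sequence each culture separately, and call a read exact only if it has the intended insert with no additional change at either junction. Finally, calculate yield, retaining unedited reads in the denominator.

This laboratory should add the short-arm pegRNA to its comparison and isolate clones from whichever guide's pool has the highest yield.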